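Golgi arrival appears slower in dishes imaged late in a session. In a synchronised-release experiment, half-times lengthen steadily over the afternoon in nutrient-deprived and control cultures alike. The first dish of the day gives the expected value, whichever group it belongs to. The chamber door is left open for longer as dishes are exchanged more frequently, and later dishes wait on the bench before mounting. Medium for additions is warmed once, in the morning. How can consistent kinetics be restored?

The most likely cause is that later dishes are colder. ER-to-Golgi transport is very sensitive to temperature, and the open door, bench wait and cooling medium all push the same way. A normal first dish from either group points to handling.

To confirm it, put a fine thermocouple in a dummy dish, close to the imaged area, and follow it through your usual afternoon routine, including the addition. The chamber display can read 37 °C while the cells are several degrees cooler.

Then make these changes together:

1. Keep dishes in the incubator until needed, and carry them over one at a time on a warmed block.
2. Hold the release medium at 37 °C in capped, single-use aliquots beside the microscope. Take each out just before use and add the same volume every time.
3. Warm the chamber and objective for at least an hour, and shut the door promptly. Use an objective heater with immersion lenses, which draw heat from the cells you are watching.
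4. Allow a fixed equilibration after mounting, usually about ten minutes, or however long the probe takes to settle within 0.5 °C of 37 °C. Use that time to choose fields.

Test the new routine with identical control dishes at the start, middle and end of one session. If they still slow down at a verified temperature, check pH next, because bicarbonate medium turns alkaline on the bench and in an open chamber. Restore the CO2 supply or add 20 to 25 mM HEPES to both groups. If drift remains, check for evaporation and stagger preparation so that every dish has the same expression and deprivation time.

In future sessions, alternate the groups and record each release time. For the existing data, plot half-time against time of day and compare only dishes imaged close together. Treat those comparisons as provisional and repeat the key experiment, since cooling may not affect both groups equally.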